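This guidance is for comparing multicycle growth of influenza viruses in differentiated airway cultures when the stocks have different histories, such as a passaged isolate and a plasmid-rescued virus. The usual single multiplicity of infection (MOI) of 0.01 can make the isolate look less fit. In human nasal cultures at 37 °C, an isolate passaged twice in MDCK cells can lag at 0.01 and 0.1 yet match a rescued virus at 0.001. Its growth curves flatten at the higher doses, while the rescued virus reaches similar titers throughout. A tenfold change in dose is enough to change the conclusion.

Such a deficit probably comes from the stock, most likely from defective interfering particles. These escape infectivity titration, compete with intact virus and can induce interferon. One possibility is that higher doses deliver them to more of the infected cells. Alternatively, other material in the stock could trigger an antiviral response, or a genetic difference between the viruses could matter only at higher doses.

Compare the strains at 0.001, 0.01 and 0.1 TCID50 per cell, with three inserts per condition, and anchor the comparison at 0.001. Multiply the MOI by the counted cells to get the inoculum: an insert with 500,000 cells needs 500, 5,000 or 50,000 TCID50. Overlay each virus's own curves across doses to see whether they flatten.

The series shows whether a gap depends on dose, but it does not show why. Before attributing a higher-dose deficit to either strain or stock, run your stock beside an independently prepared, sequence-matched one at 0.001 and at the dose in question, with three inserts each. If yours lags only at the higher dose, work at 0.001 or replace it, and assay defective genomes before naming them as the cause.

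The pattern is known for an MDCK-passaged stock of a bovine H5N1 isolate in human nasal cultures at 37 °C, and the dose at which it begins could differ between stocks. With other isolates, cell types or temperatures, include 0.001 anyway as a cheap precaution, but run the matched-stock check before replacing stocks or repeating a large experiment.

Your usual dose is appropriate when the matched stocks agree both there and at 0.001, and neither stock's curve flattens. Single-cycle experiments still need a high MOI, so compare stocks directly at that dose. Otherwise, default to the three-dose series anchored at 0.001.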